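Bee venom phospholipase has a simple job in lipid preparation, which is to clip one fatty acid from phosphatidic acid. But some product can lose its phosphate too, probably through a contaminating enzyme. If phosphate carries your radiolabel, that extra lipid is invisible, and you overestimate purity.

Now think of the iron added to keep an oxygenase working. When the enzyme makes a ring containing an oxygen–oxygen bond, spare iron probably cuts that bond. You isolate a rearranged compound of the same mass and mistake it for the enzyme's product.

Both times, something brought in to help has added chemistry of its own.

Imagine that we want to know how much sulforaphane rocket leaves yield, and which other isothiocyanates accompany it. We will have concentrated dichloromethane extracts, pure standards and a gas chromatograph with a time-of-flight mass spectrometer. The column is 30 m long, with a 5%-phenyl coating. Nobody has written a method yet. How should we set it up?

Our helper will be heat, and it too can react with what it is supposed to deliver. Sulforaphane is as much a potential casualty as that lipid or peroxide, and its offspring, 3-butenyl isothiocyanate, is a believable plant constituent. We could report too little of one and wrongly discover the other.

What you have to be told is that the column can do this damage, because sulforaphane spends minutes there. So hold the oven at 150 °C until it emerges, allowing 14 minutes initially. Try a 225 °C inlet at 20:1 split, with the transfer line at 250–290 °C. These settings come from another instrument, so verify them with pure sulforaphane, following m/z 113 from start to finish. A sharp early peak points to the inlet. A broad hump just before sulforaphane points to the column, and means you should lower the elution temperature.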